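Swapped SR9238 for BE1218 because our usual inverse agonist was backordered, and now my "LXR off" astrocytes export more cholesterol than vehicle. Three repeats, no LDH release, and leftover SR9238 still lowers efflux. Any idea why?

My first suspect is that BE1218 is partially activating LXR. It shares SR9238's scaffold and inverse agonist label, but can recruit coactivator to LXRβ and induce ABCA1, which would raise efflux. This is uncertain in primary astrocytes, so check in yours. SR9238's continued effect suggests your cells and assay are fine.

The quickest discriminator is Abca1 and Abcg1 qPCR after overnight treatment with vehicle, SR9238, old and fresh BE1218, and 1 µM GW3965.

1. If both stocks raise them, partial agonism is likely. Titrate from 1 nM to 10 µM with matched DMSO. A plateau between vehicle and the GW3965 maximum supports it, while a rise only above 1 µM suggests off-target effects.
2. If only the old stock raises them, discard it. It may be wrong or impure, and three repeats from one tube would share the fault. Check the label, certificate and dilution arithmetic. LC-MS or a different lot will settle any doubt.
3. If they fall while efflux rises, the compound may be distorting the readout through fluorescence, altered labelling or sublethal membrane effects. Include compound in cell-free medium, run wells without acceptor, and calculate efflux as medium signal over medium plus cell signal.

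Meanwhile, don't treat these samples as "LXR off". Save your SR9238 for key comparisons and try another supplier, or validate GSK2033 or SR9243 as a substitute. Confirm that any replacement takes Abca1 below vehicle in your cells and medium, and use the lowest concentration that does.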